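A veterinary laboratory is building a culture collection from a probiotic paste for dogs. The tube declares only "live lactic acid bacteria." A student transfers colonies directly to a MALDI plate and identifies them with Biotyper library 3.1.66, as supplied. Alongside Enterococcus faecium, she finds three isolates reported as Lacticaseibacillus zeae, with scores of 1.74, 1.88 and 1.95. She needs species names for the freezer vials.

1. Which test should she run first?

She should run L. rhamnosus PCR, because that is the likeliest identity of directly spotted probiotic isolates that this library calls L. zeae at 1.7–2.0. The primers must exclude L. zeae and L. casei. Those species and L. paracasei serve as negative controls, and known L. rhamnosus serves as the positive.

2. With thirteen reference spectra, wouldn't L. rhamnosus have been recognized, leaving L. casei, with just one, as the better guess?

No, a well-represented species can still miss its own entries. Similar protein profiles, uneven smears and commercial strains missing from the library may contribute, although the cause is unproven.

3. When can she put names on the vials?

She can do so once an independent assay agrees, since evidence for this pattern is narrow and may not cover pet products. Sequencing 16S can support L. rhamnosus, but distinguishes L. casei from L. zeae poorly. If amplifiable DNA tests negative, she should try L. casei and L. paracasei assays, followed by housekeeping gene or genome sequencing.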